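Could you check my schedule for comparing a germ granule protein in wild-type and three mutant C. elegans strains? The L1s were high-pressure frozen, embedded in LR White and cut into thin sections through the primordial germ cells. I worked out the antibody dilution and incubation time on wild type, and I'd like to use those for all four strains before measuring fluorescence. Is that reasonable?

Yes, use the same conditions throughout. Timing borrowed from wild type causes trouble when pronase has to open whole L1s, because strains digest at very different rates and slow ones can keep antibody out. Those preparations must each be watched until fragments and single cells increase. Your microtome has already exposed the germ cells at the section surface, so antibody has no cuticle to cross.

1. Use sections of equal thickness, and include all four strains in every staining run.
2. Block, incubate and wash them together, using your established times and one antibody mix.
3. Include sections without primary antibody to assess background.
4. Image with constant settings that leave the brightest sample unsaturated.
5. With the strain names hidden, outline the germ cells and measure their background-subtracted mean fluorescence.
6. Average the sections from each larva, then compare strains across independent preparations.

Sample several sections per animal, since a thin slice can miss granules. A reproducible decrease can then be read as less detectable protein in that mutant's germ cells.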